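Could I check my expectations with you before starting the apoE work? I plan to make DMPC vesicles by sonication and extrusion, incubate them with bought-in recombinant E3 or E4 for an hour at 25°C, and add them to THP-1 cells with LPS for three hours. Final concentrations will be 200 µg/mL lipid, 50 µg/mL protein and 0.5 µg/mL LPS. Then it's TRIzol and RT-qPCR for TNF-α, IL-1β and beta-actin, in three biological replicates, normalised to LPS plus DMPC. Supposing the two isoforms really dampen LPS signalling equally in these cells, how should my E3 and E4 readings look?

The first place the isoforms could diverge is in complex formation. DMPC melts at about 24°C, so incubation at 25°C favours its conversion into apoE-containing discs, and a 4:1 lipid-to-protein mass ratio is ample. E3 and E4 may react at somewhat different rates, but with no separation step, any unincorporated protein still reaches the cells. Their nearly identical masses mean that both are delivered at about 1.5 µM. A large difference in usable dose would require substantial precipitation of one isoform, which is unlikely with this much lipid.

The recombinant proteins could also bring endotoxin with them. At a rough 1 EU per µg, 50 µg/mL would contribute about 5 ng/mL, or 1% of the intended LPS dose. A batch would have to be tens of times dirtier to shift the comparison appreciably.

Some LPS may partition into the lipid and never reach its receptor. The LPS plus DMPC reference largely accounts for this, and any additional sequestration by apoE is part of the dampening being measured. Downstream, both cytokine transcripts should be well induced at three hours, TRIzol removes the added lipid and protein, and beta-actin corrects for RNA recovery.

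The E3 and E4 readings should therefore be about equal, with both below the LPS plus DMPC value of 1 for TNF-α and IL-1β. If each halved the response, for example, both would read near 0.5, or one cycle later after actin correction. The two genes need not fall equally, but the isoforms should agree within replicate scatter for each.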